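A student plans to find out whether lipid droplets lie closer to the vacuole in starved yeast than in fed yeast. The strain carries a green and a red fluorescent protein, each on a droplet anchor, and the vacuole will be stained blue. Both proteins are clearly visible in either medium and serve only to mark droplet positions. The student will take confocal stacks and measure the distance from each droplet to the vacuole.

Question 1. When does putting several proteins on the same droplets call for an extra comparison?

It does so when the outcome depends on how much of each protein is present. Anchoring fluorescent reporters together lowers the abundance of each, and enzymes probably respond similarly. A yeast strain with several anchored enzymes can make less than half as much product as the best strain with just one, even while beating its unanchored parent. Yield results are not the same in every laboratory, so anyone building a producer should begin with one anchored enzyme, usually the last, and check combinations against the best single fusion.

Question 2. Does this student need strains carrying each marker separately?

No. The markers are there only to show where the droplets are, and each can be seen clearly under both conditions. A spot may be dimmer than it would be with one marker, but its center is in the same place. Brightness is not being used to estimate protein level or product yield, so additional strains would leave the answer unchanged.

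Question 3. How should the measurement be carried out and interpreted?

Grow three independent cultures, and split each between fed and starvation media. Stain the vacuoles and collect stacks through whole cells, using the same optical settings and choosing fields without regard to droplet position. Align the color channels, locate the center of each droplet, and count a coincident green and red spot once. Outline the vacuole and calculate the shortest distance in three dimensions from each center to that outline.

Average the distances within each cell and then within each culture. Subtract the fed value from the starved value for each pair, and report the mean difference with its confidence interval. An interval wholly below zero supports closer positioning during starvation. The student should proceed with the doubly marked strain as planned.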